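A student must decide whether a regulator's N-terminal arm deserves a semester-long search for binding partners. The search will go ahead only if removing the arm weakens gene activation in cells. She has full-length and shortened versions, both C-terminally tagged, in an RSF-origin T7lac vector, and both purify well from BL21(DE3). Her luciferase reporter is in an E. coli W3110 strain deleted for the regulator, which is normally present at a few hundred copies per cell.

**1. Does she need new plasmids to get her answer?**

Possibly not. W3110 lacks T7 polymerase, which suggests no expression or a constant leak. Nevertheless, a high-copy T7lac vector can respond to IPTG in such cells and exceed a rare protein's native level. How widely this holds is unknown, but checking is quicker than a week of cloning.

**2. How should she set up the comparison?**

She should transform both plasmids into the reporter and grow cultures in 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. After harvesting at OD600 0.6, she blots for the tag and normalizes to total protein. She then measures luminescence at whichever doses equalize the two proteins, including empty vector at each. If even the full-length protein is undetectable or uninducible, she subclones under a host-recognized promoter.

**3. When would weak luminescence justify the search?**

It would count only if both proteins were similarly abundant. An N-terminal deletion can leave no detectable protein here despite purifying well from a DE3 host, and a missing protein reveals nothing about the arm's role in activation.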